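The antibody SMI-32 is meant to identify pyramidal neurons, the main output cells of the cortex. In macaques it also stains some large cells that are probably interneurons, which act locally. A receptor restricted to interneurons may consequently be reported in pyramidal cells.

Immunologists likewise count rare innate lymphoid cells in mice with a Rorc reporter. Abundant T cells carry it too, and those showing little of their distinguishing receptor escape exclusion and inflate the count. In each case the signal is real, but may belong to more cell types than its users assume.

Consider a worked case.

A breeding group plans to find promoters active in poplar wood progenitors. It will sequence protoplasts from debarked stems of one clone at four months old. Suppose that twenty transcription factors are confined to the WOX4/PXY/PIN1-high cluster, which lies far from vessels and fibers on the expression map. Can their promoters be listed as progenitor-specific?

Not yet. The three genes correspond to the antibody or reporter, and their unintended bearers are ray parenchyma cells. With most initials removed during debarking, rays can make up the top-scoring cluster. The list would then offer promoters from the end of a lineage as tools for its beginning. Neither distance from fibers nor in situ signal near the cambium excludes this. Reports conflict, so each dataset needs its own test.

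Before assigning direction, obtain whole transcriptomes of microdissected rays, vessels and fibers, three replicates each, ideally from the same internode. Correlate every cluster with each reference, and count genes upregulated in both, using at least twofold enrichment and adjusted P below 0.05. If both measures indicate rays, seek progenitor promoters among the remaining unassigned clusters.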